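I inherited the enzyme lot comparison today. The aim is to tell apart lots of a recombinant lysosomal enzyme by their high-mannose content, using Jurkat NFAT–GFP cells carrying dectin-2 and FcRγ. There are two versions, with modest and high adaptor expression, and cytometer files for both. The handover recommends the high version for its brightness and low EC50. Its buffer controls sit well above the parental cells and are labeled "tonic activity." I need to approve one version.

Can I trust that label? The buffer contains no enzyme, but Jurkats are covered in glycans, some of them the very kind I am assaying. With abundant adaptor, the likeliest story is that the cells are reporting on their own culture. There isn't much evidence across cell types, so I need my own check.

I'll split them into 25 mM mannose, 25 mM galactose and plain medium. GFP lingers, so they get two days before the 16-hour mock stimulation. If only mannose lowers the baseline, and anti-CD3 responses survive it, I'll write "likely self-recognition." I still won't know whether the glycans are cellular or from serum.

The recommendation bothers me too. EC50 and brightness say nothing about how much the histograms overlap, and the high version could be less informative. I want roughly 100,000 cells per version over nine doses. I'll bin GFP, maximize its mutual information with dose over the dose probabilities, and extrapolate subsample estimates to 1/N = 0, where N is cell count. Shuffled labels should score about zero. Then I'll choose.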